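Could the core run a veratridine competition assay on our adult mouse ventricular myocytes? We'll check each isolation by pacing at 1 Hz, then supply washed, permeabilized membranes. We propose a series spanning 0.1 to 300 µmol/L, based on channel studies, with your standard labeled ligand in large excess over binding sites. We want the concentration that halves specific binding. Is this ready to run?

Ligand depletion is the common worry, but your excess over binding sites takes care of it.

Borrowing molecular potency can mislead when a living system magnifies small effects. Intact, paced mouse myocytes can fire unpaced calcium transients at about 20 nmol/L veratridine and overload irreversibly at higher doses, so they need titrating from nanomolar levels against those events. The probable cause is sodium, and then calcium, building up over successive beats.

That requires a sealed, excitable cell. Your veratridine will meet only permeabilized membranes, which can neither beat nor hold ion gradients. Since you're measuring binding itself, channel-level potency is the appropriate guide. Send the samples, and we'll run the series as written.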